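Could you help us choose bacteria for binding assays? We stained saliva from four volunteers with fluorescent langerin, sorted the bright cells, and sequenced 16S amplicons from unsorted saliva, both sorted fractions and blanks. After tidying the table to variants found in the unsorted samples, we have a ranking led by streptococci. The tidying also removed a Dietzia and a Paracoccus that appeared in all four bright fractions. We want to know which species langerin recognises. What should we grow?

Grow the Dietzia and Paracoccus alongside your leading streptococci. Sorting can concentrate binders too rare to detect in saliva, and even an intact contaminant may be collected because it binds. Keep both unscored, since they have no measured input abundance. Demote them if blanks or negative fractions of matched cell number contain similar levels, but never for their habitat alone. Stain pure cultures at the sorting concentration, requiring inhibition by 20 µg/mL mannan and, separately, 10 mM EGTA. Report successes as binders detected only after sorting. Oral residence needs independent evidence.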